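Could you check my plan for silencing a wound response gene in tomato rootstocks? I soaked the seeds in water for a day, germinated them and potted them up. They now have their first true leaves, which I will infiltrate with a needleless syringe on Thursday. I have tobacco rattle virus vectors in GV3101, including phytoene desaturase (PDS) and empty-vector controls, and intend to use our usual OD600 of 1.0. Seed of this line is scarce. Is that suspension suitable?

Yes, go ahead at 1.0. That density becomes a concern when germinated seeds lie in Agrobacterium for many hours. Under those conditions silencing often peaks nearer 0.3 or 0.4, and a leaf-strength suspension can forfeit most of the useful plants. Your seeds soaked only in water. The plants will first meet the bacteria in a brief leaf infiltration, which is the use the customary density was developed for.

1. Grow separate cultures of the TRV1 strain and each TRV2 strain with the appropriate antibiotics at 28°C for about 24 hours.
2. Pellet the cells and take them up in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone.
3. Bring each suspension to OD600 1.0. For 10 mL from a stock at 2.5, combine 4 mL of stock with 6 mL of buffer. Leave them at room temperature for about three hours.
4. Mix TRV1 in equal volumes with the target, PDS or empty TRV2 suspension. Keeping the density equal across groups matters here, because infiltration itself can affect wound response genes.
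5. Press the syringe gently against the underside of each leaf and push until the tissue looks wet. Change syringes and gloves between constructs.
6. Grow all groups together under your normal silencing conditions, typically in the low twenties Celsius.
7. Look for bleaching in new leaves of the PDS plants after two to four weeks. Record survival too, and check that new growth on the empty-vector plants stays green.
8. At grafting age, measure your transcript by RT-qPCR in stem tissue from the intended cut site, relative to the empty-vector group. White leaves show that the system works, but they do not tell you how far your gene has dropped in the stem.

There is no reason to spend scarce plants on a dilution series before this run.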